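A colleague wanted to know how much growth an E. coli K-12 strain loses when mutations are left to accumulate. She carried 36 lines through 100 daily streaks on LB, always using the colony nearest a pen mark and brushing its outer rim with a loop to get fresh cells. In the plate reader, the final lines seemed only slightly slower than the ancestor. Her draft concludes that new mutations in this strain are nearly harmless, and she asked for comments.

Taken at face value, this result would probably make mutations look milder than they are. The pen mark chose colonies fairly, but the loop always sampled the expanding rim, where fast growers are thought to have the advantage. That selection was repeated a hundred times and can mask a real decline. Sampling the center is no remedy, because it tends to produce slower, more stress-resistant lines and exaggerates the loss.

I recommend repeating the passages from the frozen ancestor, with steps 2 and 3 as the essential changes.

1. Go on marking plates before inoculation and using the nearest isolated colony.
2. At a constant age, remove that colony in its entirety, center and rim together, without grazing another.
3. Vortex it in 1 mL of sterile phosphate-buffered saline until no clumps are left, so that a cell's location no longer affects its chance of being passed on.
4. Plate without delay, at a dilution shown in a pilot to separate colonies well.
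5. At intervals, determine viable cells per colony, N, by dilution plating. Count log₂N generations per transfer and report change per generation.

Even then, quicker mutants multiply more while a colony forms. Beneficial mutations may be over-represented by a fifth to a third, and possibly more, depending on the model. To gauge this, simulate growth to the measured N, draw one founder at random, and repeat for 100 transfers, with and without effects on growth. Compare mean fitness, variance among lines and the share of lines beating the ancestor with the data. Report the range of mutation rates and beneficial fractions that fit, and sequence to count mutations.

The existing lines should be reported as edge-picked, with their stress survival compared against the ancestor's. The evidence on picking position is narrow and its genetic basis unknown, so the rerun is the way to learn how much it mattered here.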